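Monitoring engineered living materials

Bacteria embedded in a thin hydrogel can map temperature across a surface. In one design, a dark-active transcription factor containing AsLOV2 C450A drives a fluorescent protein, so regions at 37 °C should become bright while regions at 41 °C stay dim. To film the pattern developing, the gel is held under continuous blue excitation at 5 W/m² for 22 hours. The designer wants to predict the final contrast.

The usual calculation uses temperature alone, on the grounds that C450A cannot form a photoadduct. This overlooks exposure time. The mutant tolerates brief light, yet sustained illumination can drive it into a lit-like state, with flavin photoreduction the likely cause.

Estimate the dose as H = E × t, where E is irradiance and t is time in seconds. Filming supplies about 400 kJ/m², above the 350 kJ/m² that suffices in liquid culture. The cool regions should therefore dim as well, perhaps tenfold or more if light acts as strongly as heat, erasing most of the contrast.

The remedy is to develop the gel in darkness and photograph it at the end. Because neither the threshold nor the behavior in gels is established, compare dark gels at both temperatures with a filmed gel confirmed to be at 37 °C. Normalize fluorescence to cell density, and divide the cool, dark signal by each of the others. Gels with the insert-free factor distinguish bleaching from switching, while gels without the factor give the baseline.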